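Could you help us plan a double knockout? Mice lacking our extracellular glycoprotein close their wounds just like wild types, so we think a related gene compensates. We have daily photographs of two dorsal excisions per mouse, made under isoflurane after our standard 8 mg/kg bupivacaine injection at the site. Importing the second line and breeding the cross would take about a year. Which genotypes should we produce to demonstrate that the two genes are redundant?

Repeat the single-knockout comparison without bupivacaine before you commit to the cross. Your redundancy hypothesis assumes that losing one gene does nothing, which these data cannot establish. Bupivacaine at the site can slow early closure well beyond the nerve block and take away the wild type's lead. This can happen with equal dosing and no change in final closure day. Support is limited and other labs' experience varies, so test it in your colony.

1. **Run four concurrent groups.** Randomise knockouts and wild types to saline or bupivacaine. Arrange alternative pain relief for every arm with your veterinary staff, bearing in mind that systemic drugs may also alter repair.
2. **Score early healing.** Calculate f(t) = area on day t / area on day 0, then total [f(t) + f(t+1)]/2 over daily intervals. Examine days 0–5 separately, and average the wounds within each mouse.
3. **Estimate the interaction.** Take the knockout-minus-wild-type difference with saline and subtract that with bupivacaine. Report its confidence interval, and use pilot variance to choose numbers for this contrast.
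4. **Compare the wild-type arms.** If the drug slows them while shrinking the genotype gap, you have evidence of masking.
5. **Consider background.** Measure the glycoprotein in your wild types, since low expression may leave little to lose. Try another strain before making a general claim.
6. **Rescue any deficit.** Put purified protein on one wound and vehicle on the other in the same knockout.

If a deficit appears with saline, you already have a phenotype to pursue. If the saline comparison excludes a meaningful delay, produce wild types, both single knockouts and the double, and wound them without bupivacaine. Meanwhile, describe the gene's role as unresolved, stating that you detected no difference under a local anaesthetic that may conceal one.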